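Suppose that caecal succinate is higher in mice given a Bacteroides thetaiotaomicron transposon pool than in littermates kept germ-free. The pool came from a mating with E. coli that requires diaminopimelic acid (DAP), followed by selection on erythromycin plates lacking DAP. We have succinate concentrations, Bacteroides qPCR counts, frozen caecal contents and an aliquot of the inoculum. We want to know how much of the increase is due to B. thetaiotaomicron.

These concentrations arise from everything scraped off the plates that then grew in the gut. E. coli donors tolerate erythromycin and can survive DAP withdrawal, so:

Increase = Bacteroides effect + donor effect + interaction.

Bacteroides qPCR cannot show that the last two terms vanish. Therefore, plate the inoculum aerobically with and without DAP and, whatever grows, shotgun-sequence the caecal DNA, confirming E. coli by donor markers and culture. If only Bacteroides is detected, credit it and state the detection limit. Otherwise, report a mixed exposure and retest succinate using a donor-free culture.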